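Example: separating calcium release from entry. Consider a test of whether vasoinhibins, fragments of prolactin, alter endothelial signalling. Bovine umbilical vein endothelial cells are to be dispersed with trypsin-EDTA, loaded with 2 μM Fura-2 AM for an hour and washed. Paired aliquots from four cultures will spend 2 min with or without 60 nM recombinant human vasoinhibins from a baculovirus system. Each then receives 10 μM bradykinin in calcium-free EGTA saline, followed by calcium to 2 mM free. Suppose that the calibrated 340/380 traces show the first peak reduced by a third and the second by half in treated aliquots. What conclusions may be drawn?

Let's label the peaks. With external calcium chelated, the first reflects release from stores. The second, on restoring calcium, reflects mainly entry. Paired aliquots share their trypsin exposure and dye loading, so receptor damage and calibration errors should largely cancel, and a protein at 60 nM should not disturb the fluorescence.

What else differs? The treated aliquot receives whatever accompanies the protein. But we are adding only about 1 μg/ml, so a reasonably concentrated stock contributes little buffer, far too little to shift 2 mM calcium. Insect-cell expression avoids the main source of endotoxin, which is an unlikely cause of such suppression within two minutes anyway. Matched vehicle and an immunodepleted preparation would confirm the attribution, but contamination is not the likely explanation.

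One thing does not cancel: the aliquots reach calcium readdition having released different amounts. Entry is driven partly by store depletion, so weaker release can itself produce weaker entry. That relationship is nonlinear, so a half versus a third does not establish a second site of action. Faster calcium clearance could also lower both peaks, though their heights alone cannot tell us that.

We can conclude that vasoinhibins rapidly blunt bradykinin's calcium signal, reducing the release phase by about a third and the entry phase by about half, most simply through reduced mobilisation and influx. We cannot yet say that they inhibit entry channels directly. To test that, we would empty the stores equally with thapsigargin and compare calcium readdition or manganese quenching.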